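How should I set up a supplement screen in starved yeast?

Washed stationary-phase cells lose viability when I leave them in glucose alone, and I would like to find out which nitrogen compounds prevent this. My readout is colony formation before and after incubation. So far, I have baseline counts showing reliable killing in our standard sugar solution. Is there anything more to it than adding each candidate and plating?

Most people would add each candidate to 2% glucose and include a strong positive control. That design misses real protectors. Killing is already maximal around 10 mM, and at 2% (110 mM), rescue of a thousandfold or more can disappear. A strong control may still work, and replicates simply repeat the false negative.

First run a wild-type glucose series from 0 to 110 mM, closely spaced below 10 mM, under fixed conditions. Screen where the killing curve first flattens, provided that this is not your plating limit, and keep a parallel 110 mM set. The expected dose comes from a single strain background, but 1.8 g/L is a reasonable start if titration is impossible.

Try supplements at 1, 10 and 110 mM, since poor nitrogen sources may need the most. Keep arginine at 1–10 mM because it inhibits growth from 10 mM. Include sugar-free controls, but retain compounds that are toxic alone, as they may still protect.

Compare log10(treated survival / untreated survival) between glucose doses, with confidence intervals. Once you have excluded glucose exhaustion, call low-dose-only rescue dose-dependent.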